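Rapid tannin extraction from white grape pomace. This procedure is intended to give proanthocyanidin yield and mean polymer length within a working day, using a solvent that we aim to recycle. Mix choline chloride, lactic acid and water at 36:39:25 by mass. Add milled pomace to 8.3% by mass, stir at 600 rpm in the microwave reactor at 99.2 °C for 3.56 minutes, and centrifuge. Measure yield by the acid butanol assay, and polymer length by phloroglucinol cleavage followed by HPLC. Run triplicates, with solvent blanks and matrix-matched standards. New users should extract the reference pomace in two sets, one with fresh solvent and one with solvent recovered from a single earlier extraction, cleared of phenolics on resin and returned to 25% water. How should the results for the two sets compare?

If I follow a tannin chain through this, it leaves the pomace, spends a few minutes in hot, acidic liquid, and then cools during centrifugation. Some of its interflavan bonds may break while it is hot, so the measured length describes the extract and may understate the native polymer. Both sets receive that treatment, though, and the chains in the second set come from fresh pomace. They will only fare differently if the recovered solvent has changed appreciably.

Could it have reacted? Lactic acid can esterify choline's hydroxyl group, or another lactic acid molecule, and heat speeds both reactions. To matter, this would have to consume enough acid to shift acidity or solvating power. But 25% water by mass is about two thirds of the molecules present, which limits esterification, and the solvent has seen only 3.56 minutes at 99 °C, plus heating and cooling, with no strong acid catalyst. My rough expectation is a few percent conversion at most. Losing even 5% of a weak acid moves the pH by only about a hundredth of a unit through concentration alone. Prolonged hot evaporation or many cycles would be more of a concern than this single use.

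The chain will also meet whatever the resin lets through, chiefly grape sugars, organic acids and potassium salts. At 8.3% loading, I estimate roughly a few percent sugar at most, with much less salt. That could slightly increase viscosity and buffer the acidity, but the fresh solvent picks up the same substances from its own pomace, and lactic acid remains in large excess. Restoring the water content controls the main influence on viscosity, while the blanks and matched standards cover modest assay background.

I therefore expect the two sets to give essentially the same proanthocyanidin yield and mean polymer length, within or close to the scatter of the triplicates. Solvent recovered once as described should perform like fresh solvent, and the comparison is a sound exercise for new users.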